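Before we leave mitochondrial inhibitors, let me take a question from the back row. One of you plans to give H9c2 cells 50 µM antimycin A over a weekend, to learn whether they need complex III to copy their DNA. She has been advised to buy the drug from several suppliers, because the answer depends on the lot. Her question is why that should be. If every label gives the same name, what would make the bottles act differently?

The cause is unsettled, but the effect is real. At that dose, over one to two days, some lots suppress DNA synthesis and arrest H9c2 cells, while others leave proliferation largely intact. Antimycin A is a mixture of related compounds made by bacteria, and the candidate explanations include different potency at complex III, activity at other targets, and bacterial contaminants.

Repeating an arrest from one bottle therefore cannot pin it on complex III. Nor does the expected oxidative marker help, since arresting and tolerated lots raise peroxiredoxin hyperoxidation similarly.

Fortunately, a direct comparison exposes lot dependence whatever its cause. Seed 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% fetal bovine serum. Use one serum batch, since limited evidence indicates that serum also affects growth under this drug. After 24 hours, take baseline readings. Then treat four wells each with DMSO, with 10 µM rotenone as an arrest control, or with 50 µM of each lot.

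Read MTT at 24 and 48 hours. That signal also reflects metabolism and cell mass, so use parallel wells to count DAPI-stained nuclei and to label with 10 µM BrdU for the final 30 minutes. If you assess death, include Annexin V/7-AAD staining, because even tolerated lots cause mild cell death.

Now suppose one lot arrests and two don't. You cannot dismiss the odd one, as it might be inhibiting complex III most completely. The first thing to try is titrating each against oxygen consumption and testing an unrelated inhibitor such as myxothiazol. If all arrest, try another serum batch and inhibitor. If none does, confirm that respiration is inhibited before claiming tolerance.

So, for your weekend experiment, get three suppliers' lots, run them together in one serum, and plot each separately before you write anything about complex III.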